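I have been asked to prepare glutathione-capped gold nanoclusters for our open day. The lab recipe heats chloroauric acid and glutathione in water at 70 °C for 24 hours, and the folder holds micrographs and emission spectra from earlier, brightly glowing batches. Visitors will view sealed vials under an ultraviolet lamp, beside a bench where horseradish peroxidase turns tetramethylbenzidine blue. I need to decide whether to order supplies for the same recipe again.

Would anything need changing? It would if the clusters had to act as peroxidase mimics, because growth at this mixture's natural pH of about 2 gives far slower catalysts than growth at pH 10. But mine stay in sealed vials and only have to glow. The blue reaction next door has its own enzyme. Our recipe already gives the luminescence we need, so I will order the same supplies, follow it unchanged and check the emission against the spectra on file.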